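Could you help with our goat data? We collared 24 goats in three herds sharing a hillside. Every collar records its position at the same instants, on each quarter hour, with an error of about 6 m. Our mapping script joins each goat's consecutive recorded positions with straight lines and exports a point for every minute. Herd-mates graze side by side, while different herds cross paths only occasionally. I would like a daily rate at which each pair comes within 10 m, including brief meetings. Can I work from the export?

Count contacts in 15-minute windows, because minute totals grow simply from having more time steps. Calculate each pair's separation at every exported minute, and mark a window if any separation is 10 m or less. Start each window at a fix, then divide the marked windows by the days both collars worked.

Filling in tracks can lower rates between herd-mates when each animal is smoothed separately, since fitted paths may leave the fixes and pull companions apart. Your lines pass through fixes taken at the same instants. Every observed separation therefore survives in the export, and the intervening minutes can only add contact windows. You can use it as planned, with no audit for erased contacts.

Build the network from those daily rates, and map where different herds meet. Repeat at 5 and 15 m to see which links depend on the threshold. Describe meetings found only between fixes as estimates, since goats wander off straight lines and some predicted encounters will never have happened.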